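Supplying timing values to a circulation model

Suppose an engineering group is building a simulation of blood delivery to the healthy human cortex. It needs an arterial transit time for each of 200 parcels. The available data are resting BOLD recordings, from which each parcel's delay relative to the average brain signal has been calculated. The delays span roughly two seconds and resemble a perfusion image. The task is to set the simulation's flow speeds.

Dividing path length by these delays would probably make blood seem too slow. Arterial arrival differs by only about half a second, so the delays most likely reflect mainly how quickly local vessels respond. Even simultaneous stimulation yields a similar ordering, which also occurs within network signals and thus survives global signal removal.

Take transit times from a direct measurement, such as multi-delay arterial spin labeling, and model response timing separately. Because published evidence is mixed, correlate resting delays with those evoked by a wide-field checkerboard. Agreement shows that travel is unnecessary for the pattern.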